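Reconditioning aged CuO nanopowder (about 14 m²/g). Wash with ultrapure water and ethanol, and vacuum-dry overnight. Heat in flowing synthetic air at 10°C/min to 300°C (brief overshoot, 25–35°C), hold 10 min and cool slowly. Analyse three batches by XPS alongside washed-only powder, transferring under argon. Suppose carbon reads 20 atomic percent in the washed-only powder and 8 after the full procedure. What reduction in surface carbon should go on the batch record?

The overshoot takes the powder briefly to 325–335°C, which raises the question of whether it sinters as well as being cleaned. At 14 m²/g and a density of about 6.3 g/cm³, the equivalent particle diameter is roughly 70 nm. Particles a few nanometres across can coarsen at this temperature, but CuO this coarse generally needs higher temperatures or much longer holds, so little area should be lost in ten minutes. XPS also gives carbon as a fraction of the atoms in the outer few nanometres, so slight necking would barely shift the reading and could not account for a fall from 20 to 8. Both powders had the same wash and argon transfer, so the difference is attributable to the heating step.

Batch record: Surface carbon by XPS fell from 20 atomic percent in washed-only powder to 8 atomic percent after the full procedure. This is a reduction of 12 percentage points, or 60% relative to the washed-only powder.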